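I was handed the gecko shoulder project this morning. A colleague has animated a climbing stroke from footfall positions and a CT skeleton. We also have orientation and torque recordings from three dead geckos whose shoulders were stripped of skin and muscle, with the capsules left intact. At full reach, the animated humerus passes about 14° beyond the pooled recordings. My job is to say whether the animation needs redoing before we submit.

My first thought is that removing muscle frees a joint, so a live gecko should have less room than these preparations. But the recordings only tell me how far someone pushed three delicate shoulders. Individuals differ, and a mount may fix bones that normally move separately. Even with unbiased measurements, a new animal exceeds the maximum of n others with probability 1/(n + 1), which here is one in four.

In salamander hips, normal walking can go some 20° past cadaver limits. That rests on little evidence, and I cannot borrow it as a gecko allowance, but it means 14° needs investigating before I condemn anything.

First, I will list each shoulder's limits and the other two rotations at each limit. I need endpoints as well as excursions, since living motion may cover an equally wide but shifted arc.

Second, I will see how densely full reach was sampled and at what torque the operator stopped. If the tissue permits, I will push harder, dropping any trial that loosens or tears it.

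Third, I will express the reaching pose as rotation matrix A and each recorded pose as B, then take the minimum of arccos((trace(AᵀB) − 1)/2). Subtracting Euler angles could distort the gap.

Fourth, I will leave out each gecko and measure its overshoot of the remaining pair. If real shoulders miss by as much as the animation does, this gap cannot disqualify it. That will not tell me whether all three were tested too gently.

Fifth, I will seek whole-stride bone poses from live climbing geckos, preferably from biplanar X-rays. Those would carry the most weight.

Finally, any simulation gets run under both measured and widened limits. Overlapping bones, dislocation or an excess far outside plausible variation would justify redoing the stroke. Otherwise, I will report the gap and call the stroke unexcluded but unconfirmed.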